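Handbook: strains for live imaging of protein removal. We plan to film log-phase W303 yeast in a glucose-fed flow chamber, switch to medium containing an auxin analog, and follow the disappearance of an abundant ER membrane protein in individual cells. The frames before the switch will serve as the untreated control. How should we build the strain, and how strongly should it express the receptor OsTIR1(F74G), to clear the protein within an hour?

Use one integrated copy of OsTIR1(F74G) under the shortened ADH1 promoter, about 700 bp long. Receptor is already non-limiting at this level. The much stronger TDH3 promoter depletes abundant targets no better, leaves a larger fraction of some, and can increase loss before induction, which would compromise your control frames.

1. Confirm that the construct is single-copy and carries the shortened promoter. Full-length and multicopy versions cannot be assumed to behave alike.
2. Fuse mIAA7-mNeonGreen to the target's C-terminus. Check that this end faces the cytosol, because the degradation machinery cannot reach a tag in the ER lumen.
3. Prepare matching tagged strains with TDH3-driven receptor and with no receptor. The latter shows the full protein level, which a movie's first frame cannot establish.
4. Switch to 0.5 µM adamantyl-auxin and image at 0, 30, 60 and 120 minutes with identical settings. With the ADH1 setup, proteins such as Sec63 fall by about 90% in 30 minutes and over 95% in 60. Other targets can be slower or plateau, so measure yours.
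5. Subtract the background of untagged cells, then divide by the corrected no-receptor signal at the same time point. This puts all strains on one scale and reveals basal loss, some of which remains even with ADH1.
6. Compare starts and ends. More final signal with TDH3 is a real penalty. Equal final signal from a lower start means it only adds basal loss. Less final signal suggests limiting receptor only if the fractional drop from that strain's own start is also larger.
7. Film the experiment with ADH1, unless TDH3 leaves less protein at one hour and its basal loss is acceptable for your control frames.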